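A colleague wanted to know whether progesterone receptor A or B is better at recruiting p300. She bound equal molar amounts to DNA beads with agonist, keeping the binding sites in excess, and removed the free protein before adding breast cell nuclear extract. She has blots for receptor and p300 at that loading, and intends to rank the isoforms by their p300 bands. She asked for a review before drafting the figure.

Coactivator recovery can peak and then fall as receptor input rises, so a faint band might come from an overloaded strong recruiter. Neither spare DNA sites nor removal of free receptor excludes this, and isoforms with matching DNA binding may peak several-fold apart. How often this happens is unknown, so she should check.

She should repeat the entire procedure with a doubling series of each isoform and a no-receptor lane, holding other conditions constant and probing for their known coactivator SRC-1. Each isoform's smallest dose giving nearly maximal background-subtracted SRC-1 is the one to use for comparing p300.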